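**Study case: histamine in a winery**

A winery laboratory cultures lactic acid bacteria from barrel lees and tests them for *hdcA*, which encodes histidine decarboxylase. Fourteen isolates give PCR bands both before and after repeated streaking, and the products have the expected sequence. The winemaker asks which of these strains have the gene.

A true carrier holds roughly one or more gene copies per genome, whereas endpoint PCR can detect a thousand to millions of times less.

**Question 1. Why do the laboratory's checks leave the matter open?**

Neither measures quantity. Trace template can remain detectable through five single-colony passages, and sequencing its product reveals only what was amplified.

**Question 2. What should be measured?**

Quantify *hdcA* and a single-copy chromosomal gene by replicate qPCR, using equal DNA inputs from early pure cultures. Include a noncarrier and an extraction blank, and check melting curves. Lacking a verified carrier, fit Cq = intercept + slope × log10(copies) to quantified standards for each assay. Calculate copies = 10^((Cq − intercept)/slope), then divide *hdcA* copies by reference copies.

**Question 3. How would you interpret ratios of 1, 0.05 and 0.00001?**

The first supports carriage and should hold during passaging. The second calls for testing several colonies for mixture or gene loss. The third is a trace of undetermined origin. No cutoffs are validated, so verify representative and ambiguous isolates by genome sequencing.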